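A group can look special merely because it is rich in some side trait that lifts the score. Disease genes, for example, seem distinctively connected in interaction networks. However, they concentrate in biological functions whose genes have unusual connections regardless of disease. Comparing them with genes of similar function usually narrows the gap.

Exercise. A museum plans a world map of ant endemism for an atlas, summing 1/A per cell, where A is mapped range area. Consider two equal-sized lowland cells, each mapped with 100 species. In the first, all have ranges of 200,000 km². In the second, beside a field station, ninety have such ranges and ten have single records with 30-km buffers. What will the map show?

Solution. The cells differ in how well their contents are known, and since that enters the calculation, it can create a contrast unaided. Single-record species are to the second cell what unusual functions are to disease genes.

Each buffer covers 2,827 km², so the second cell scores about 0.004 against the first's 0.0005. It would look eight times richer in rarity even if those ten ants really ranged as widely as the rest. The atlas would print a collecting site as a hotspot.

Genes can be compared with matched controls, but this map needs a usable weight for every species. Where many have only one or two localities, add a constant that dwarfs the buffer, starting with 1/(A + 60,000 km²). The eightfold contrast then drops to about 1.3. The constant comes from inspecting ant maps and cannot be derived, while too large a value erases true centers. Draw versions at 0, 5,000, 15,000, 30,000, 60,000 and 120,000 km², and print the first in which isolated specks have largely faded and small, well-documented centers still show.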